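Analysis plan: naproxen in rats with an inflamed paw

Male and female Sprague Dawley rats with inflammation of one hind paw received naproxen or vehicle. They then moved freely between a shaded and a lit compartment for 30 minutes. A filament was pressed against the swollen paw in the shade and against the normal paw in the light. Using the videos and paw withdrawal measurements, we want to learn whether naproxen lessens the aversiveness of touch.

First, confirm that vehicle-treated males and vehicle-treated females each move toward the light. Score percent time in light in six five-minute bins and define change as bin six minus bin one. A sex qualifies if its controls favor shade overall and climb through the session, as shown by individual curves, the number rising and the confidence interval for mean change.

This comes first because, in mice, identical stimulation can yield avoidance in males alone without an evident difference in whole-session light time. That evidence is sparse and may not extend to inflamed rats, which our controls will reveal. If half the animals have no avoidance to relieve, a combined analysis loses about half the drug effect.

For a sex that does not qualify, display the data and declare naproxen's effect inconclusive. Do not infer less pain or a sex-specific drug.

For a qualifying sex, estimate the naproxen-minus-vehicle difference in change with its confidence interval. Merge the sexes only if both qualify with comparable behavior. Finally, examine crossings for sedation and withdrawal thresholds for sensory relief.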